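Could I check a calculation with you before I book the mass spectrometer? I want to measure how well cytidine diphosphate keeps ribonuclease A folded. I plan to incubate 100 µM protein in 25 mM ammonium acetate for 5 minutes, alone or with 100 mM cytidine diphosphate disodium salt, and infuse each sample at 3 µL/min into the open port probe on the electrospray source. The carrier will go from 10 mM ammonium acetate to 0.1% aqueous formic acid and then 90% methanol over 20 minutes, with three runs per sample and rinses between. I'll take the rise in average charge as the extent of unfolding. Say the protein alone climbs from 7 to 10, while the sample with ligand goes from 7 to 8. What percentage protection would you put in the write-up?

The arithmetic gives me 1 − 1/3, or about 67%, but that assumes charge responds only to folding, so I'll follow one ribonuclease molecule through. In the tube it is folded, with its active site saturated, and it has about 1,000 nucleotides and 2,000 sodium ions for company. In the probe it is diluted, perhaps 30 to 300 times depending on carrier flow, leaving roughly 0.3 to 3 mM nucleotide. It meets the carrier for only seconds, since the 20 minute gradient acts on a succession of fresh molecules. As the carrier turns acidic or methanolic, its grip on the ligand should weaken, just when protection is supposed to show. The nucleotide may also buffer the formic acid, although that matters mainly at the low end of the dilution range.

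Then my molecule enters a shrinking droplet, where all that involatile salt concentrates around it. Sodium and nucleotide adduct to it, suppress its signal and compete for charge. Could that remove two charges from an unfolded protein? At these concentrations I think it easily could, and the peaks may be too smeared to average reliably. The shared starting value of 7 doesn't reassure me much, because a compact protein's charge is set largely by its size, while the extra charges gained on unfolding are more easily lost. Some real stabilization is plausible, but salt alone could give the whole difference.

I wouldn't report any percentage protection, only that the charge rise fell from three to one, probably in large part through altered ionization. Before booking, I'd switch to the ammonium salt and titrate from about 0.1 to 2 mM, checking that the complex survives dilution. I'd run the same additions with a protein that doesn't bind the nucleotide, such as reduced, alkylated ribonuclease, and confirm stabilization with a melting curve in solution.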